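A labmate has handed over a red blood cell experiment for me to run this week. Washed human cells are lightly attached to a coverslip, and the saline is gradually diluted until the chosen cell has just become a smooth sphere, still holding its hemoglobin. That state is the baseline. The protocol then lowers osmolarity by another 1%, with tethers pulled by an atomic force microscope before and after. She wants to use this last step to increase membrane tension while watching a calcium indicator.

The usual approach is to assume that swelling raises tension, and its flaw is that spare surface can accommodate the extra volume. A ruffled leukocyte may swell considerably with no detectable change in tether force, probably by unfolding. Not every lab finds this, so it needs checking in the cell at hand.

Our baseline, however, is a red cell that is already a smooth sphere. It has no folds or internal membrane stores, and it has used up the slack of its biconcave shape. Further swelling must stretch the membrane, so the usual reasoning holds and I will follow the protocol.

I start with the strain. A 1% dilution adds at most about 1% to the volume. Raising that volume ratio to the two-thirds power gives up to 0.7% more area. Red cell membranes rupture after stretching only a few percent, so this is a substantial load.

I will record force in each cell at baseline and after the step, imaging it at the same moments without changing its attachment. Control cells will receive fresh baseline solution. I will choose the number of pairs to resolve the smallest rise we care about, and use pipette aspiration to check sensitivity.

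Apparent tension follows from T = F²/(8π²κ), with F the tether force and κ the bending rigidity. It includes adhesion to the membrane skeleton. At fixed κ, I can simply square the force ratio.

I will measure promptly, because ion loss can let the cell shrink again. If I need more tension, I will add small dilution steps and reject any cell that loses hemoglobin.

Finally, I will compare calcium signals with the measured rise and see whether aspiration reproduces them. The last dilution is a sound way to increase tension here.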